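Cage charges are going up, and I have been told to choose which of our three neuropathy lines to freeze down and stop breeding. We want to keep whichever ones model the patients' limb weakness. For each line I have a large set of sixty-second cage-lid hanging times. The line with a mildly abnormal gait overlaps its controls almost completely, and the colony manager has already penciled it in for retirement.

I should keep that line breeding until it has faced a single thin rod. On a lid, motionless mice with hooked hind paws and coiled tails can equal controls, so even this much data could conceal marked weakness. I'll score those habits on video, then time three attempts on a 3 mm rod over padding, noting who raises the hindquarters and travels. Lasting sixty seconds or reaching a post means success. Evidence for this is limited to one line, and trunk control contributes too, so I'll check times against footage before retiring anything.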